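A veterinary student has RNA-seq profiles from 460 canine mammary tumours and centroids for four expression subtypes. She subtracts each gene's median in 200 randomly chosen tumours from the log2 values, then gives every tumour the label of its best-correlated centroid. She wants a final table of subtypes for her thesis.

Expression subtypes overlap, leaving many tumours almost tied between two centroids.

**Would another 200 tumours give the same table?** Probably not, because slightly different medians tip those ties.

**What should she subtract instead?** Using her provisional labels for all 460, she should calculate each gene's four subtype means, add them and divide by four. She then subtracts this from the original log2 values and reclassifies.

**How much will that help?** In human breast cancer, disagreement between runs falls from roughly 5% to 1%. For dogs, she must check by comparing about ten random starts.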